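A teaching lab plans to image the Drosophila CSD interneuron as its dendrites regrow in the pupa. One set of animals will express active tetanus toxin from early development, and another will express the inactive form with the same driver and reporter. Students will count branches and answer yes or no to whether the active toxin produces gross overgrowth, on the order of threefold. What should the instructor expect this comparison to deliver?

Let N be the normal mean branch count. Write the active group's mean as N × a and the inactive group's mean as N × c, where a and c are fold changes from normal. The students measure the ratio

R = (N × a) / (N × c) = a / c.

Thus R equals a when c is 1, and it understates an increase when c exceeds 1. Thin evidence suggests that long expression of the inactive toxin can slightly alter adult branching in this neuron, for unknown reasons. That matters when a is itself near 1, when a null result is the claim, or when the exact value of a is wanted. Those cases need a reporter-only group to supply N.

Here the question concerns only gross overgrowth. Dividing a value around 3 by a value near 1 still leaves a large ratio, whichever way c departs. Active toxin can more than triple this neuron's dendritic branches during pupal regrowth, so the instructor can expect a change on that scale to be plain. Use the two planned groups, score them blind, and report R with its confidence interval.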